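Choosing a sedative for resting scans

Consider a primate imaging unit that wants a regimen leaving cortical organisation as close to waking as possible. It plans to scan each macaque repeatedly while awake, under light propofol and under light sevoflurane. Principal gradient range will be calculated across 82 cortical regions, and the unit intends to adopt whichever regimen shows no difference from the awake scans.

Under BrainSpace's MATLAB defaults, this rule is liable to approve both drugs. Those settings use a normalized angle kernel and 10% density, meaning that a tenth of connections are retained. In macaque cortex at this resolution, they reveal narrowing with ketamine and deep propofol, but with neither light regimen. Raising density to 50% or 90% exposes light propofol. A cosine kernel exposes light sevoflurane too, which extra density does not. Adjusting alpha alters none of the verdicts.

Name a primary analysis before scanning and hold alpha at 0.5. Process every scan with the defaults, with cosine at 10%, and with normalized angle at both higher densities. For each, express the drug's effect as the mean change from waking divided by the standard deviation across an animal's repeat scans. Call a setting more sensitive only when it gives reliably bigger effects in the same direction among still, well-connected scans. Otherwise, describe disagreements as pipeline dependent.

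The unit should publish all four analyses and favour the regimen whose standardized departure from waking stays smallest across them.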